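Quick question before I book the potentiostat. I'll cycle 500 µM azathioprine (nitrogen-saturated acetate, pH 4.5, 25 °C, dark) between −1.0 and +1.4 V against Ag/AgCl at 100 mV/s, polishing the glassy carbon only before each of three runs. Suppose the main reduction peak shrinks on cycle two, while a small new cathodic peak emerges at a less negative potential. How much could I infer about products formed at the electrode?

An azathioprine molecule near the electrode meets several conditions within one 48-second cycle. On the negative sweep, its nitro group is expected to take four electrons and four protons, forming a hydroxylamine. Some of this diffuses away, but some remains nearby or adsorbed and is oxidised to the nitroso compound on the positive sweep. Nitroso groups reduce more easily than nitro groups, so a small, less negative peak should appear on cycle two. The parent has meanwhile been only partly replenished, and products may block some surface, so the shrinking main peak says little about product identity or yield.

Residual oxygen could reduce in the same region, but it should already show on cycle one, and thorough purging leaves roughly micromolar amounts against 500 µM drug. With a nitrogen blanket maintained, it is an unlikely source, and water oxidation on glassy carbon is sluggish during a brief visit to +1.4 V.

That positive excursion could also oxidise the drug's sulfur or purine portion, or the carbon itself, and without polishing these changes carry into cycle two. Carbon surface groups usually give broad features that also appear in a blank. A reducible oxidation product is harder to exclude, but is less likely than the nitroso species expected from ordinary nitro chemistry.

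The reasonable inference is that cycle one generates a new, more easily reduced species, most likely the nitroso derivative formed through the hydroxylamine. Voltammetry alone cannot establish its structure or yield. In the same booking, run a buffer blank, a scan that reverses before the nitro reduction, and one with the positive limit lowered to roughly +0.6 V. The assignment is well supported if the new peak is absent from the first two, survives in the third, and has an anodic partner that appears only after reduction.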